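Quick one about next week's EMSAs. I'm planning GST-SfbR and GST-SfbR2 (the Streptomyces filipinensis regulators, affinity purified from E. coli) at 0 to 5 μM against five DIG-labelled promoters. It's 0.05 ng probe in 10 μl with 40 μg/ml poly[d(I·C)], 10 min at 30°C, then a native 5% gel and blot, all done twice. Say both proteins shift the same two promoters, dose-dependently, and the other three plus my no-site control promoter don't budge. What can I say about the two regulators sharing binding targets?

You can say that SfbR and SfbR2 have overlapping binding specificity in vitro, with both recognising the same two of the five promoters tested.

Both proteins carry GST, but the tag is a poor explanation. GST has no appreciable DNA-binding activity of its own, and general stickiness should also shift your other three promoters and the no-site control. You also have 400 ng of poly[d(I·C)] against 0.05 ng of probe, an 8,000-fold excess by mass, so selective, dose-dependent shifts are good evidence of sequence recognition.

I'd report those two promoters as shared binding targets, and the other three as showing no detectable binding at up to 5 μM.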